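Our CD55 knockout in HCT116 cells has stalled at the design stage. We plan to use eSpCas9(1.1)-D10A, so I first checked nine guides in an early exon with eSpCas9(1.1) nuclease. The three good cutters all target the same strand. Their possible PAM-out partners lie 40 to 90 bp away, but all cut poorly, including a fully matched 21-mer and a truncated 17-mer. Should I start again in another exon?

Stay in this exon and test your strong guides with those weak partners, using eSpCas9(1.1)-D10A. Poor cutting by a high-specificity nuclease does not rule a guide out for the matching nickase, and neither does an extended or truncated spacer. This may be because D10A does not need RuvC cutting, or because the stronger guide compensates. Moving now could mean abandoning an excellent pair.

Include every opposite-strand, PAM-out combination within roughly 100 bp, and run three independent transfections. Add a non-targeting control and each guide alone with the nickase, keeping total DNA equal. Measure the transfected fraction around day 3 and the CD55-negative fraction around day 10. For each well, subtract background from the negative fraction and divide by the transfected fraction.

Retire a guide only if all its combinations fall behind by more than replicate scatter. Repeat the best pairs, sequence amplicons covering both nicks, and settle ties by predicted off-targets.

Support for this comes from plasmid work at a few targets, so your exon may differ. If every pair is weak, try ordinary or Sniper D10A before designing new spacers.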